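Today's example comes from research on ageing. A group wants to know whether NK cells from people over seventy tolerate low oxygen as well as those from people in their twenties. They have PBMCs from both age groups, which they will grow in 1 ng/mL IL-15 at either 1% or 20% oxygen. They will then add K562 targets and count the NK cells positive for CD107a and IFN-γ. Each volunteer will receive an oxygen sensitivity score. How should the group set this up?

Your instinct may be to culture for a week, so that hypoxia has time to act. But think about the control. At 20% oxygen, NK cells divide, and their cytokine output falls as they do. At 1%, they hardly divide and retain it. Suppression that is visible on day 3 can be gone by day 7, with degranulation level and IFN-γ actually higher in hypoxia. Division plausibly explains the IFN-γ reversal, though it accounts less well for degranulation.

Now suppose the young donors' cells proliferate faster. Their controls would decline further, and you might call them resistant to hypoxia when they had simply divided more.

The decision that matters most, then, is to take the flow measurements on day 3, using whole PBMCs. Enriched NK cells give ratios near one against K562 on both days. Antibody-coated targets differ again, showing a day 3 degranulation deficit in either preparation without a clear IFN-γ deficit.

Here is the procedure. First, label the cells with a division-tracking dye before seeding, and pilot days 3 and 7 in a few people of each age. Second, run the five-hour challenge at the oxygen level in which the cells grew. Third, calculate each person's score from the percentages of positive NK cells, as stimulated minus unstimulated at 1%, divided by stimulated minus unstimulated at 20%. Always show both arms. Fourth, compare IFN-γ among cells with the same number of divisions. If a hypoxic advantage or an age difference shrinks, suspect proliferation.

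Finally, measure target death before calling anyone's cytotoxicity preserved. Killing remains impaired on day 7 despite normal CD107a. If cells are scarce, granzyme B staining offers supporting evidence.

Please take the pilot seriously. The evidence here is narrow, and day 3 is not a proven optimum. It also comes from pressurized hypoxic cultures, and pressure can raise degranulation, so your incubator may behave differently.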